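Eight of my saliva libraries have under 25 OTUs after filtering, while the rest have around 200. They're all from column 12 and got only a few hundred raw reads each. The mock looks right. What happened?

Those eight libraries almost certainly dropped out during preparation or pooling, and the low OTU counts follow from having so few reads. A whole column points to a shared handling step. My first guess is a missed or short multichannel transfer, such as master mix running low at the last column. Next come evaporation from a poorly sealed edge, loss during cleanup or pooling, and a problem with the column's shared index. The good mock suggests the rest of the run is sound.

The quickest way to separate these is to check the concentrations recorded before pooling and run leftover column 12 products on a gel beside a few good neighbours.

If there is no band from the original PCR, suspect setup or evaporation, especially if the wells are low. Repeat from the DNA with fresh mix, a fresh primer aliquot and interior wells. Measure the DNA first, and if that is missing too, re-extract from saliva. If there is a band before cleanup but none afterwards, the product was lost with the beads, so reamplify and clean again. If the final libraries look normal, they were probably underpooled or assigned the wrong index. Look for abundant unexpected index pairs among the undetermined reads and compare them with the sample sheet. A sheet error only needs demultiplexing again, so check this before any bench work. Otherwise, requantify, repool and resequence.

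Include two previously successful samples, a blank and the mock in any rerun so you can check for a batch effect. A MiSeq Nano run or spare space on another run should be enough. Next time, make 10 to 15% extra master mix and press the seal firmly along the edges.

Meanwhile, exclude these eight rather than rarefying everything down to them, since a few hundred reads may be largely cross-talk or background. If you can't rescue them, check whether they belong mostly to one study group, and report the exclusion.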